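Prime editing is meant to write a chosen change into DNA, such as a stop signal that shuts off a reporter protein. I've been reading that merely bringing the editor's DNA-nicking enzyme to the gene can lower that protein, for unknown reasons. A control guide that goes nowhere misses this, so editing looks too efficient.

Bacterial geneticists have a similar problem when they restore a missing gene under a sugar-activated switch. The sugar alone can repair the mutant's defect, in the case of galactose probably by bypassing the blocked step. In both cases, the means of delivery acts on the readout, and the control leaves it out.

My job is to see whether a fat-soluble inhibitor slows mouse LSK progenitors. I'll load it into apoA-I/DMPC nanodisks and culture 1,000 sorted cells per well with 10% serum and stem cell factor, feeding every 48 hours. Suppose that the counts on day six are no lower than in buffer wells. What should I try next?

My disks correspond to the nicking enzyme and the sugar, since only treated wells receive them. The analogy can't tell me which way they push. I'd have guessed downward, but HDL's suppression of progenitors comes largely from mutant or fat-fed mice and LDL-stimulated cultures. Here the error would probably run against my cargo, and I could discard a working inhibitor.

On normal sorted cells in these conditions, empty disks can increase both total and absolute LSK numbers. The evidence is limited and the mechanism unknown, and β-catenin shows no detectable stabilization. Before raising the dose, I'll repeat with buffer, empty disks and loaded disks, matching lipid, apoA-I and feeding between the disk arms. I'll calculate LSK number from viable count and LSK fraction. Within each experiment, empty divided by buffer will measure the carrier's effect, and loaded divided by empty should reveal any inhibition.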